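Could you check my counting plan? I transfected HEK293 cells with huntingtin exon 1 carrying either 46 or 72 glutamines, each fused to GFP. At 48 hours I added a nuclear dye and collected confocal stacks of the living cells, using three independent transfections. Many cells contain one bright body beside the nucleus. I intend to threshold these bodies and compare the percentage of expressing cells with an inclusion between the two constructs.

Images like yours arise when tagged huntingtin gathers into an inclusion and brings its fluorophore along, concentrating the light in one spot.

Counting needs more care when the signal comes from an antibody applied to fixed cells. A given clone may outline an inclusion or miss it, depending on which epitopes are available, so a second antibody against another epitope is needed. You recorded GFP in living cells, and no antibody had to bind anything. Go ahead with your plan.

1. Define expressing cells using a GFP cutoff above untransfected background. Keep cells whose signal lies almost entirely in an inclusion.
2. Choose one intensity threshold and minimum size for inclusions, and apply them to both constructs.
3. Check the outlines by eye in several fields, with the construct names hidden.
4. For each transfection, divide inclusion-bearing cells by all expressing cells and multiply by 100.

Treat the transfections as your three replicates, and confirm that expression is comparable, because it affects aggregation. Report the result as the percentage of expressing cells with a visible GFP inclusion.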